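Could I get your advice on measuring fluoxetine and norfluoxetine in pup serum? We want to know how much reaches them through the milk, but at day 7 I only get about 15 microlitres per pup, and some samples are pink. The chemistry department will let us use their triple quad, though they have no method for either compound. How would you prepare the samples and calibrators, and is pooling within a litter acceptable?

I would use protein precipitation with deuterated internal standards, which should work on 10 microlitres from individual pups.

- Add 10 microlitres of serum to 40 to 50 of cold acetonitrile containing deuterated fluoxetine and norfluoxetine. Vortex, spin hard for ten minutes and dilute the supernatant with aqueous 0.1% formic acid. Use low binding plastics, as both compounds adsorb.
- Run a short C18 column with a water and acetonitrile gradient containing 0.1% formic acid, in positive electrospray. Start with transitions of 310 to 44 or 148 for fluoxetine and 296 to 134 for norfluoxetine, then tune on standards.
- Prepare calibrators in untreated mouse serum at roughly 1 to 500 ng/mL, with blanks and low, middle and high quality controls. Adult serum will do if spiked pup serum reads within 15% of nominal.
- Pink means haemolysis, which can alter ion suppression and measured concentration. Record it, keep those samples and test spiked haemolysed serum. That checks the assay, though not drug released from red cells.

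Pooling within a litter is fine, since the litter is your experimental unit. Combine equal volumes, keeping sexes separate if that matters. If sensitivity falls short, pool and use liquid extraction to concentrate.

Collect dam serum too, at a fixed time after dosing. If dosing began during pregnancy, some pup exposure may be placental.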